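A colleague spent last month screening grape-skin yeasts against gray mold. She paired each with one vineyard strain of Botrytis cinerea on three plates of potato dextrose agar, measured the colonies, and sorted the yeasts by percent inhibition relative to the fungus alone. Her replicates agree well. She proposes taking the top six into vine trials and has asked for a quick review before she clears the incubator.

Replate the Botrytis from every dish before discarding anything, and choose the six on regrowth together with inhibition. The present ranking shows how far the fungus spread, but not whether it is still alive. Lysis can follow expansion, so yeasts near the bottom may be killers.

She should transfer equal plugs, cut at a consistent spot away from the yeast, onto fresh agar. When plugs from the fungus-only dishes have grown well, vitality is 100 × treated regrowth/control regrowth, leaving out the plug itself. Values near zero across replicates suggest killing, unless yeast has come along and is still suppressing the fungus.

The screen also needs repeating with a second Botrytis strain and a yeast known to be non-antagonistic. Lethality may not carry over between strains, and modest inhibition may only reflect sharing a dish.

First places should go to yeasts that leave one strain with little or no regrowth and inhibit the other more than the inactive yeast does. Other killers and her best reversible inhibitors can fill the rest, since killers are not proven to protect plants better. All six need identity and safety checks.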